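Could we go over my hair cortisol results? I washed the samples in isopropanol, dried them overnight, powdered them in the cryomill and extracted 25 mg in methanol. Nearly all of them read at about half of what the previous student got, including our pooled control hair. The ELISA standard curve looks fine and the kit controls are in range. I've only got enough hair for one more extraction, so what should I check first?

Check the calculation and volumes first, since a consistent twofold drop that includes the pool suggests a missed factor. Kit controls skip the extraction, so they only vouch for the plate. Save your hair until you've tried these:

1. Run the previous student's raw readings through your spreadsheet. Compare hair mass, reconstitution volume, dilution and the fraction of methanol dried down. Taking 0.5 mL from 1 mL without correcting gives exactly half.
2. Compare extraction conditions. Typical is 18 to 24 hours in 1 to 1.5 mL methanol with constant rotation, and coarser powder extracts more slowly. If you kept the pellets, extract them again. Substantial cortisol beyond that expected from leftover solvent means incomplete extraction.
3. Test drying and reconstitution by taking a known cortisol spike in methanol through both. If recovery is below about 80%, dry completely and vortex longer in assay diluent.
4. Confirm that you both used the same kit, because brands can differ twofold on hair. Any old frozen extract also reading half would implicate the assay or storage.

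Compare washes too, as two or three 3-minute rinses are usual and soaking can leach cortisol.

Try any fix on spare hair before committing your samples, and keep the pellets. If nothing turns up, run everything together and compare within that batch, without doubling the values.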